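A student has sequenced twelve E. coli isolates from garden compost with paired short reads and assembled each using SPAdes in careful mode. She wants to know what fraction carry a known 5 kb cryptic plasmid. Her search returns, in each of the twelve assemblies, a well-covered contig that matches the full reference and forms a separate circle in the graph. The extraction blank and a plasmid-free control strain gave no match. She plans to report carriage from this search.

What an assembly search can establish follows from the route a sequence takes to reach it. DNA in cells becomes an extract, the extract becomes reads, and the reads become a graph. The assembler simplifies that graph and writes contigs from what remains.

Simplification removes sequence, and occasionally it removes a whole plasmid that the reads could have reconstructed. The contigs and final graph then both lack it. For the isolates whose reads contain the plasmid, we can therefore write:

Carriers = carriers found in assemblies + carriers lost in assembly

Every isolate in the last term looks like a negative. That is why an empty search has to be followed by mapping the reads to the plasmid, and why an unchecked count is normally a minimum. It also gives a bound:

0 ≤ carriers lost in assembly ≤ assemblies without a match

Here all twelve assemblies contain the plasmid. The upper bound is zero, so assembly has hidden no carrier, and the student can proceed as planned.

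1. She records the identity and the fraction of the reference matched for each isolate. A circular sequence can be opened at any position, so she counts two adjoining alignments together if the contig starts at a different point from the reference.

2. She notes that each match spans the whole plasmid and forms its own circle. A mobile element shared with the chromosome would not explain that pattern.

3. She records the contig depths already supplied by SPAdes, together with the clean controls. These give no reason to suspect trace contamination.

4. She divides positives by isolates examined and reports carriage in twelve of twelve, or 100% of this collection.

The result concerns this one plasmid and makes no claim that anything is absent. She needs no additional mapping, reassembly or PCR to report it.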